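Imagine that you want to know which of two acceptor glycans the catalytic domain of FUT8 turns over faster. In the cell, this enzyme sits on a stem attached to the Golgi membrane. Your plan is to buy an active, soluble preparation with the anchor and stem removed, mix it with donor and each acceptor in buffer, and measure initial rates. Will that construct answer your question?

Some of you will want to put something back where the stem was, so recall when that choice matters. It matters when the enzyme remains anchored and a flexible linker stands in for the stem. In anchored FUT8, a glycine-serine chain with the original residue count delivers only about half the activity per amount of enzyme, whereas a chain about half that long delivers all of it. Anyone asking whether the anchored enzyme needs its stem sequence must therefore compare lengths.

Now look at what is in our tube. The protein is soluble and active, and we are asking only about catalysis. It has no linker, and there is no membrane to be spaced from. A length series would have nothing to control for.

So we do ordinary kinetics. Hold the enzyme concentration fixed, keep the donor saturating, and vary each acceptor across a range of concentrations, with a no-enzyme blank. Take rates from the linear part of each reaction and fit the turnover number and Michaelis constant. Use the soluble preparation, and compare the two acceptors directly.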